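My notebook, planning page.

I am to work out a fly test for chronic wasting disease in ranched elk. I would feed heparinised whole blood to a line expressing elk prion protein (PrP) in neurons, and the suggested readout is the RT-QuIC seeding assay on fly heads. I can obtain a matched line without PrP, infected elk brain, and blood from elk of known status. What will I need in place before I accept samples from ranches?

Ordinarily I would grind the heads and let seeding decide, but that approach fails for white-tailed deer blood. Flies with that deer's PrP lose their climbing and die early after eating infected blood, while their heads test negative. I can't assume elk will match, but if they do, I would be reassuring ranchers about infected animals.

So my first job is a pilot with coded infected and uninfected elk bloods, buffer and 1:100 infected brain, in both lines. All bloods must be whole, heparinised and stored alike. I'll dilute them 1:100 in buffered saline, add 250 microlitres to food holding third-instar larvae, and shift new adults to clean food at 25 °C.

I need three sets of 15 mated females per treatment, matched for age. Every week I'll tap them down and, after the same delay, count the flies in fixed top and bottom zones. With N flies altogether, my index is (N + top − bottom)/(2N). I'll tally deaths three times weekly for a log-rank test and take heads for RT-QuIC at 40 days.

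Then I decode. If infected blood hurts only the PrP line and nothing seeds from it, climbing and survival become my readout. If it seeds as well, I want more donors before believing the head test. If it does neither, or the brain fails, or uninfected blood does damage, or the non-PrP line suffers, I fix the assay first.

Assuming climbing wins, I'll start by trying a slope against age for each vial, with a cutoff from known elk, and challenge that rule with a separate blinded panel. Faster decline than with uninfected blood, only in PrP flies, would be presumptively positive, with shorter life as support. No effect gets "not detected", since in deer the response weakens with early infection or few blood cells.

Having no error rates, I'll confirm positives by immunohistochemistry on elk lymphoid tissue or brainstem, and I won't withdraw any because of negative heads.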